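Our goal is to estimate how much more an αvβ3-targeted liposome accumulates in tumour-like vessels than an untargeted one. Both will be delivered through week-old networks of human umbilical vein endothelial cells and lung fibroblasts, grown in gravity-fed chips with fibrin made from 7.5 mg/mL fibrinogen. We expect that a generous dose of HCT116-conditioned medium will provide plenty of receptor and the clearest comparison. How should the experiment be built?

Begin with what produces the fluorescence. For either formulation, approximately:

Signal = background + brightness × amount delivered × fraction retained.

The targeting advantage is the ratio of the two retained fractions. Signals reveal that ratio only when brightness is accounted for and delivery is comparable and well above zero.

Conditioned medium affects both the receptor and delivery. In plates, αvβ3 signal increases almost threefold at one-third and further at higher fractions. In chips, one-half or more creates extreme networks that cannot be counted on to perfuse. That loss of flow is an observation with no measured frequency attached. Maximising receptor thus selects chips in which liposomes may never reach it, leaving a ratio dominated by uneven delivery or noise.

The dose must therefore be chosen by perfusion first.

1. Condition 20 mL of DMEM containing 10% serum for five days, seeding about one million HCT116 cells.
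2. Start chips in complete EGM-2 and omit VEGF and FGF after 24 hours. Also pilot keeping them, since withdrawal has no proven perfusion benefit.
3. At 48 hours, begin zero, one-third and one-half conditioned medium in a few chips each, alongside one-half cell-free DMEM with serum. Hold the other supplements at their standard final levels.
4. Assess dextran flow and width on day seven. Expect one-third to give open vessels around 50% wider than unconditioned ones. Reduce the fraction if it fails while unconditioned chips perfuse.
5. In fresh chips at the selected dose, confirm flow and apply both liposomes at matched concentration, pressure head, exposure time and washout.
6. Subtract background, correct for brightness and perfused vessel area, and divide targeted by untargeted accumulation, treating chips as replicates.

Make the comparison at one-third, provided it passes the flow check, and forgo the extra receptor.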